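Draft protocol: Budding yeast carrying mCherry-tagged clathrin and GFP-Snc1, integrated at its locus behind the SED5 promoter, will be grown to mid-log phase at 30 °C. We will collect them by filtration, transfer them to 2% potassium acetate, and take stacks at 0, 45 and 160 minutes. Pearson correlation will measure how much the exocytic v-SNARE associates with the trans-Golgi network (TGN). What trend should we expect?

Comments: The statistic assumes that each tag goes on representing its target throughout the treatment. A treatment can break that link, by dispersing one member of a protein family or by loosening a coat from its membrane. The software still returns a number, but it then describes haze and noise.

Both channels are affected here. Clathrin leaves the Golgi in acetate, and GFP-Snc1 at this level becomes diffuse in over 95% of cells. Expect vanishing puncta and an uninterpretable coefficient, inviting the conclusion that the v-SNARE abandons the TGN. In fact the other paralog, Snc2, stays bright there, and its correlation with the integral TGN protein Tlg2 roughly doubles. What separates the paralogs is unknown, but they cannot be swapped as reporters, so revise as follows.

1. Tag SNC2 with one N-terminal GFP at its own locus, keeping the SED5 promoter. Adding a second GFP to Snc1 won't rescue it.
2. Replace clathrin with a transmembrane marker, either Drs2 with three C-terminal mCherry copies or N-terminally tagged Tlg2.
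3. Confirm four to six TGN puncta per growing cell. With Drs2, expect one to three larger foci after starvation.
4. At each time, record the fraction of cells with foci in each channel.
5. Then measure overlap. It should rise with Tlg2, and needs confirming directly if you choose Drs2.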